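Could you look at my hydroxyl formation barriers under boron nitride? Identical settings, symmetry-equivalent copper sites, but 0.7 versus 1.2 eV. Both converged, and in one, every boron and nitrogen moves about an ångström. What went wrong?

Most likely, the boron nitride sits in a different registry in the two endpoints of one path, so that barrier includes sliding the whole sheet. A weakly bound sheet slides easily in a periodic cell, which a real sheet anchored elsewhere may not do. Sliding can raise or lower a barrier, so don't choose either value yet.

The quickest check is to subtract the initial from the final coordinates for each path, allowing for periodic boundaries, and look at the boron and nitrogen displacements. Compare the endpoint energies between runs too, since equivalent states should agree within about 0.02 eV.

- If the displacements are parallel and in plane, the sheet slid during endpoint relaxation. Rebuild the final state from the relaxed initial state, moving only the reacting oxygen and hydrogen, and relax with small steps.
- If they are mostly vertical, the endpoints have different gap heights, and you are paying to lift the sheet. Relax both from the same height to about 0.01 eV/Å, because this soft motion can pass a loose force threshold. If the lift persists, test a larger cell where the sheet can bulge locally.
- If the endpoints match and the sheet moves only in between, the band may have taken a detour. Interpolate afresh, checking atom order and wrapping across the cell boundary.

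Also check that the sites are still equivalent with the overlayer included. One copper site may lie under nitrogen and the other under boron or a ring centre, so some difference could be real. If they are fully equivalent, map the well-behaved path onto the other site by symmetry, which should reproduce its energies.

Rerun with five to seven images and a climbing image, then confirm a single imaginary mode along the forming bond. Unless you know the registry during reaction, do this twice from the same starting structure: once with the sheet fully relaxed, and once with x and y of every boron and nitrogen fixed. Leave z free so the sheet can lift over the adsorbates. Give each series its own endpoints and never mix their energies. Report the two barriers as limiting cases, and if you need rates, run the kinetic model with each, including reactant entry, to see whether the difference matters.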